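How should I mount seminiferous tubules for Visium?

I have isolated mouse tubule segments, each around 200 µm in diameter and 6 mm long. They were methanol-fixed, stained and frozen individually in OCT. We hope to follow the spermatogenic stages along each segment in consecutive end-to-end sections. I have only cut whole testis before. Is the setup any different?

Yes. Squaring up the block only works if the tubule froze parallel to its face, and one degree of slope costs about half your end-to-end sections.

Let the cryostat make the reference plane instead. Shave a layer of blank OCT flat on the chuck, then preserve the head angle and chuck rotation. Dig out the tubule while cold, clearing old OCT from its underside, and rest it flat on that layer. Add a little chilled OCT and freeze at once without melting the base. The tubule now parallels the blade's path. Rehearse on spare segments and confirm their RNA survives.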